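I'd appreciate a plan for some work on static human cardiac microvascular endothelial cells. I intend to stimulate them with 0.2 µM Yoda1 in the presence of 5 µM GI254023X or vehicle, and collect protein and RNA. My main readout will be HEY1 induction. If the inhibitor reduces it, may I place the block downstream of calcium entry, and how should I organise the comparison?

Yes, you may. That reading becomes a problem with DAPT, which lowers the calcium response in these cultures when added together with 0.5 µM Yoda1. A modest loss with that drug might reflect weaker stimulation. You are using the ADAM10 inhibitor GI254023X, which at 5 µM suppresses Notch1 cleavage and target gene induction in these cells without detectably changing the calcium response. An ordinary inhibitor comparison will serve.

1. Set up four conditions: vehicle, Yoda1, inhibitor, and Yoda1 plus inhibitor. Keep the solvent concentration and handling the same throughout, and repeat the set in independent cultures.

2. Harvest protein 30 minutes after stimulation and blot for cleaved Notch1, with a loading control. This shows whether Yoda1 activated the pathway and whether your inhibitor blocked it.

3. Harvest RNA from parallel wells at two hours. Measure HES1 and DLL4 along with HEY1, so that you can see whether the other Notch targets follow the same pattern.

4. Express every condition relative to the shared vehicle control. The inhibitor lowers resting cleaved Notch1, and a fold change calculated from a band close to background is unreliable. Show all four conditions so that readers can see the basal effect too.

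5. Compare the Yoda1-induced rise with and without inhibitor, treating independent cultures as your replicates.

Keep the wording of your claim matched to the drug. ADAM10 has substrates besides Notch1, so if you later want to single out that receptor, try NOTCH1 knockdown and check calcium in the knockdown cells. Your present question doesn't require that.

Go ahead with the four conditions. If cleavage is suppressed and HEY1 induction falls, report a block downstream of calcium entry, consistent with ADAM10-dependent Notch signalling.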